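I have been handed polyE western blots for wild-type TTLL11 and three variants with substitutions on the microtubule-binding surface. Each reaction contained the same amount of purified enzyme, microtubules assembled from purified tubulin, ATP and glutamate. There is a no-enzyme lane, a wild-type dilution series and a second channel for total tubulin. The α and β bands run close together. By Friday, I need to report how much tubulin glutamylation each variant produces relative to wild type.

Can I put one box around the tubulin region? That depends on whether anything else in it carries glutamate chains, because polyE detects them on any protein. In transfected HEK293T cells, TTLL11 also modifies an unidentified protein that runs between α- and β-tubulin and stays modified when microtubule binding is impaired. With those lysates, I would have to locate each tubulin by antibody and exclude the middle band, or weak variants would look too active.

These reactions, however, contain purified enzyme and purified tubulin. There is no lysate to supply that substrate, and the question concerns tubulin as a whole. One box will do, and I have no reason to rerun the gel for better separation.

I will check the dilution series to confirm that the signals lie in the linear range. Then I will measure α and β together, subtract local background and divide by total tubulin to get R. For each variant, I will report (R_variant − R_no-enzyme)/(R_wild-type − R_no-enzyme).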